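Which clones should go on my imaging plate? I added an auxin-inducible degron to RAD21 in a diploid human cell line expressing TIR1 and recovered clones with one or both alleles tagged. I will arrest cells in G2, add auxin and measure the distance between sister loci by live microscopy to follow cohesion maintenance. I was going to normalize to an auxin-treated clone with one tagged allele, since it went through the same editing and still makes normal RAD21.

The distances you measure in G2 reflect cohesion built during S phase from the products of both alleles. In a singly tagged clone, auxin removes some of the complexes already holding sisters together. A cell with one null allele is different, because everything it builds with stays intact. Your proposed reference may therefore loosen too, and normalizing to it could conceal something like half the response.

Set up the plate this way.

1. Use clones with both alleles tagged as the full-loss group.
2. Make the baseline cells with the same tagged alleles in which no RAD21 is destroyed. This choice matters most. Use an auxin-treated counterpart lacking TIR1. Include vehicle-treated cells too, but check their RAD21 level, because TIR1 can cause degradation without auxin.
3. Add auxin to untagged TIR1 cells to test toxicity.
4. Test dosage separately in untreated null/+ cells, since one copy may not suffice in your line.
5. Treat singly tagged clones as a partial-loss group, with their own nondegrading controls.
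6. Repeat with TEV cleavage at two different positions. A heterozygous defect that appears with both cleavage and degradation is unlikely to come from poisonous fragments.

Confirm that cohesion is normal before treatment and that the baseline, toxicity and dosage controls agree. Match cell-cycle stage and imaging times, and fix your scoring rule beforehand. Start with about 30 cells per condition, compare each group with its own control by a Mann-Whitney test, and repeat in independent clones.

The rough size above comes from transgenic cohesin in fly oocytes, and results from other laboratories are mixed. Endogenous tagging may also change the vulnerable share of the protein. Step 5 measures the effect in your cells. Proteins that act singly or exchange quickly may be protected by an untagged allele, but show that before depending on it.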